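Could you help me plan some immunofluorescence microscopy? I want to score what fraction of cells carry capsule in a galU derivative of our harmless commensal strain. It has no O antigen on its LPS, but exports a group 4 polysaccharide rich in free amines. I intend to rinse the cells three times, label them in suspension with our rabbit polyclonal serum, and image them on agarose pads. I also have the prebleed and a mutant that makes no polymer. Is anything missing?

Each cell in your images will show whatever capsule remains after every spin and resuspension. With no LPS anchor, much of yours may detach, so you could score cells as bare that were coated in the flask.

The main change is to drop the opening rinses and fix first. Those free amines may make you wary of aldehydes, but polyclonal recognition can survive, and the amines probably allow the capsule to be cross-linked in place. Fixing only after labeling comes too late.

1. Start a culture at OD600 0.05 and harvest at 0.5 with a single gentle spin.
2. Take the pellet straight into PBS with 0.5% formalin at 2 × 10^7 cells/mL. Keep out BSA, glycine and Tris, since they compete for formaldehyde. Rock overnight at room temperature.
3. Wash away the fixative and give the cells an hour in antiserum at 4°C. Try dilutions from 1:500 to 1:10,000, and choose whichever best distinguishes your strain from the mutant.
4. Rinse with PBS containing 1% BSA, then label with fluorescent secondary for an hour on ice.
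5. Rinse again and post-fix for 20 minutes on ice in 4% formalin in PBS. Transfer to a little PBS and mount.
6. Image at constant exposure, finding cells by phase contrast. Subtract the secondary-only mean and set your positive threshold using the mutant.

This approach rests on cytometry of one polymer, so verify it on your microscope. Label live and fixed halves of several independent cultures, including the prebleed and mutant each way. Keep fixation if labeling becomes brighter and more consistent without lighting up the controls. Shorten it if labeling fades. You can look for shed material by dot-blotting the washes.

Finally, periplasmic polymer could also produce a fluorescent rim, so confirm that an antibody to a periplasmic protein cannot enter your fixed cells.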